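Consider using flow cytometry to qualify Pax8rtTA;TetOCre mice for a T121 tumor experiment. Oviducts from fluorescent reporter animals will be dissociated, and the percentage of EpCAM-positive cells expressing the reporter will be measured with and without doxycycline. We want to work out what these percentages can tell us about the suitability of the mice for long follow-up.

A cell fluoresces if it or an ancestor has recombined. For a given tissue, let u be the fraction labeled without drug and d the fraction of remaining cells labeled by treatment. Never-treated animals then give u, and age-matched treated animals give u + (1 − u)d.

Both quantities are tissue-specific, so finding u near zero in oviduct places no limit on u elsewhere. With this driver, u is above zero in thymic epithelium. That likely explains the thymic overgrowth that kills T121 mice within about two months.

It follows that we must sample wherever the mutation could do damage, under both conditions. Digest thymus alongside oviduct, gate live EpCAM-positive, CD45-negative cells so that thymocytes do not swamp the signal, and set the threshold with Cre-negative reporter littermates. Confirm that treated oviduct is labeled.

Neither u nor d measures harm. When thymic epithelium is positive, therefore, pilot T121 animals with and without doxycycline, comparing breathing and thymus weight against Cre-negative littermates through the intended or humane endpoint before committing a cohort.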